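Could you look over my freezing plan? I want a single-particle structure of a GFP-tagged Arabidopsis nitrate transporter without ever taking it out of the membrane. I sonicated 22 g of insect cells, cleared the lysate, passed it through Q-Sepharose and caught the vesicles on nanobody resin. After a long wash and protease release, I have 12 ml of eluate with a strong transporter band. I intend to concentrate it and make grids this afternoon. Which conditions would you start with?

Run the eluate over a size-exclusion column first, and make your grids from the void peak. Even well-washed vesicles can give images too noisy to analyse, probably because protease, stray proteins and small fragments accompany them. Those enter the column's beads and lag behind while the vesicles pass straight through, which can greatly improve contrast and distribution. Your concentrator would keep everything above its cutoff.

Working at 4 °C, reduce the eluate to 0.5 ml in a 100 kDa regenerated-cellulose filter and spin it at 10,000g for 2 minutes. Load the supernatant onto a Superose 6 Increase 10/300 equilibrated in your elution buffer. Pool the void, usually at 8.5–9 ml, bring it to about 30 µl and freeze immediately. Start with 2.5 µl on glow-discharged R1.2/1.3 grids, and screen blots of 2–5 seconds.

Support for this step is qualitative and may not extend to your transporter. Freeze a little of the original eluate at the same vesicle concentration, then compare contrast, distribution and class averages in similarly thick ice.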